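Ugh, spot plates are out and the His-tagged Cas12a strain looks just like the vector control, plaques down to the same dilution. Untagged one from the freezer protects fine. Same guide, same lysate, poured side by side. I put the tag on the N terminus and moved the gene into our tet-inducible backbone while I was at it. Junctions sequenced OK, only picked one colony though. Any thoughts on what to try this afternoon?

My bet is too little expression from the new backbone, since Cas12a usually tolerates an N-terminal His tag. A bad clone comes second and the tag third. First check the map to make sure the guide cassette is still in the strain and that the ribosome binding site, start codon and tag are correctly spaced and in frame.

If that looks right, here's what I'd do this afternoon:

- Grow cultures with 0, 20, 100 and 200 ng/mL fresh anhydrotetracycline, inducing for about two hours before plating. Put the same concentration in the top and bottom agar, and keep the plates dark because it's light sensitive. Spot your lysate alongside the untagged strain and induced vector control.
- Save a pellet from each culture for an anti-His blot of total and soluble protein, with a known His-tagged protein as a control. Expect roughly 145 to 155 kDa.
- Send the plasmid for whole-plasmid sequencing, since junction reads miss most of a 4 kb gene and may miss the promoter and tetR.
- Start three or four more colonies to test tomorrow.

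If induction restores protection, use the lowest dose that matches the untagged strain. If other colonies protect or sequencing finds a mutation, just switch clones. No band from a correct plasmid points to expression, so compare the ribosome binding site with the old construct's, as the tag also changes the start of the transcript. A mostly insoluble band is a reason to try less inducer at 30 °C.

If there's plenty of soluble protein and still no protection, suspect the tag or guide expression. Making untagged Cas12a in the tet backbone and tagged Cas12a in the old one will separate the two changes, so it's worth ordering those primers today. Should the tag be responsible, move it to the C terminus with a short flexible linker. If you don't need induction, tagging in the old backbone is your quickest fallback.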